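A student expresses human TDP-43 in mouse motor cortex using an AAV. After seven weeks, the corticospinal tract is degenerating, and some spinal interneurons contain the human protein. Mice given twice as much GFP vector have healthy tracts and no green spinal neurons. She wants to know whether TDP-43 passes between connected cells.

1. What is the usual reading, and why does it fail?

Absent spinal GFP is taken to exclude vector movement. However, even doubled, that control tests only intact axons and cannot favor protein transfer.

2. Which leading explanation remains?

Dying terminals may release AAV, so that interneurons manufacture human TDP-43 themselves.

3. How should she test it?

She should add GFP vector to the damaging injection, matching total particles across GFP groups. Green interneurons appearing only after degeneration implicate vector release, though indirectly. Finding transgene RNA inside them would support local synthesis.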